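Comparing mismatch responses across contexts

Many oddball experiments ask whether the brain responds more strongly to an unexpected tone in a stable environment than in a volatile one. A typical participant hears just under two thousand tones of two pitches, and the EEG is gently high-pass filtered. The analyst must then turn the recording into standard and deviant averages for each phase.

A change in mismatch between phases is smaller than the overall mismatch and carries about twice the measurement error. The customary requirement of five identical preceding tones leaves some 50 to 60 trials per average, which can reveal the mismatch while concealing its modulation.

Require only two, therefore. Pitch changes after at least two identical tones become deviants, and third tones of runs become standards, roughly doubling the counts. Since this choice has been examined in only one paradigm, plan a secondary five-tone analysis and compare effect sizes and confidence intervals.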